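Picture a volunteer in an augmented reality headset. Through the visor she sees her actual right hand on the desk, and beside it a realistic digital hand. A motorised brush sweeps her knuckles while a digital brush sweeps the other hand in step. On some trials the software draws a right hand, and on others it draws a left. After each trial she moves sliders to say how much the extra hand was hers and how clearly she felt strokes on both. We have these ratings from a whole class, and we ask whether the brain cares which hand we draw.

Many of you would average the sliders. Think about what that does. With her own hand in view, synchronous strokes can seem to land on both hands whichever one we draw. Yet the left hand feels less like hers. If one slider falls and the other stays put, their average falls only half as far, and it carries noise from both. A well-powered experiment can end up with worse odds than a coin toss.

So let the ownership slider answer the question. For each person, find mean ownership on right-hand trials and subtract mean ownership on left-hand trials. Divide the average of those differences by its standard error, and you have your paired t statistic. Show the touch slider in a separate panel. If it stays high for the left hand, your control may be working perfectly well.

I should add that this expectation rests on modest evidence from physical models. Check it in your headset by piloting both sliders, and don't assume it holds once the software hides her real hand.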